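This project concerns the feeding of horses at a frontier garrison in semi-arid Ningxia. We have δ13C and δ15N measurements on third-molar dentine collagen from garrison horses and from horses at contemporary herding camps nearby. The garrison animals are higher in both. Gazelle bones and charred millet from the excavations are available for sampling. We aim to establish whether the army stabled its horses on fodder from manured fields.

Reading the whole nitrogen difference as manuring would assume that wild C4 plants are no higher in δ15N than C3 plants. They can be naturally higher, in which case a change of pasture raises both isotope values. We will therefore test only what remains after allowing for wild forage.

1. We will estimate D, wild C4 minus wild C3 δ15N, within the same unmanured sites, since climate shifts the baseline. Species will be weighted by their likely share of a horse's diet. Until local values exist, we will use 2.3‰, a working average for herbs in semi-arid northern China, and test 1–5‰, zero and negative values. Grasses may lie near the low end and nitrogen-rich forbs higher. Perennial C4 grassland will need its own baseline.

2. We will derive each group's C4 fraction, f, from δ13C. If the C4 and C3 forages have different nitrogen concentrations, N4 and N3, we will replace f with f × N4 / (f × N4 + (1 − f) × N3).

3. We will calculate the expected natural difference as D × (f_garrison − f_camp). Trophic enrichment cancels between comparable horses.

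4. We will subtract this from the observed difference, propagating uncertainty in D, diet and group means. Our allowance for plant variation will be generous, since one species can have a regional standard deviation approaching 3‰.

5. If the residual's interval includes zero, we will report that wild forage is sufficient, although crop fodder remains possible. A clearly positive residual will make manuring a candidate, together with dry pasture, dung-enriched pasture and physiology.

Published findings on the offset disagree, and it may be absent or reversed here. We will check D against the slope of gazelle δ15N on C4 fraction, and measure the charred millet to see whether the crop was actually enriched.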